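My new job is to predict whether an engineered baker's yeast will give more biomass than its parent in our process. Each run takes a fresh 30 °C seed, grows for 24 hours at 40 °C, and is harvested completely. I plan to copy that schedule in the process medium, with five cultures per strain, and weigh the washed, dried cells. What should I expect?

Heat can change cell size and distort optical density, but I'm using dry weight. More interesting is the abrupt move into the test, because cells go on reflecting where they were grown. In yeast, that can conceal a thermotolerance benefit for a day or two, perhaps through inherited enzymes and lipids. It would give a wrong answer if I were extrapolating to many hot generations.

Our process, though, ends after the first hot batch. Any masking in my flasks belongs to production too, and an advantage arriving on day three would never be harvested.

A tie is therefore quite possible, and would be a valid result. I'll run the single 24-hour batch as planned, from equal inocula, and report the difference in dry weight with its confidence interval.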